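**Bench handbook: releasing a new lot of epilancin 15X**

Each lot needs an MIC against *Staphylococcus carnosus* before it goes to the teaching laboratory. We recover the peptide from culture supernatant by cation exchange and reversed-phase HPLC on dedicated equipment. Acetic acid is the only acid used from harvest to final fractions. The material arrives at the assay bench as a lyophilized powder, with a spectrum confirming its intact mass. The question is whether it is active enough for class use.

1. Read the purification record, because it determines how to make the stock. Epilancin that has met trifluoroacetic acid (TFA) retains trifluoroacetate and can appear much less potent. Such material needs at least three lyophilizations from 2 mM HCl. Our lots encounter only acetic acid, so there is no trifluoroacetate to remove.
2. Dissolve the powder directly in sterile water. An exchange would cost four to five days and some peptide for no purpose.
3. Determine the stock concentration, since the powder's weight includes counterions and moisture.
4. Prepare replicate twofold dilutions in brain-heart infusion broth, spanning final concentrations of 20 to 0.01 µM. This range suits a sensitive strain.
5. Inoculate to 10⁵ CFU/mL and incubate for 18 hours at 37 °C to match the benchmark conditions. Include peptide-free and uninoculated wells to confirm growth and sterility.
6. Record the lowest concentration with no visible growth. Release the lot if this is within one dilution of 0.16 µM, because a single twofold step is ordinary assay variation.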